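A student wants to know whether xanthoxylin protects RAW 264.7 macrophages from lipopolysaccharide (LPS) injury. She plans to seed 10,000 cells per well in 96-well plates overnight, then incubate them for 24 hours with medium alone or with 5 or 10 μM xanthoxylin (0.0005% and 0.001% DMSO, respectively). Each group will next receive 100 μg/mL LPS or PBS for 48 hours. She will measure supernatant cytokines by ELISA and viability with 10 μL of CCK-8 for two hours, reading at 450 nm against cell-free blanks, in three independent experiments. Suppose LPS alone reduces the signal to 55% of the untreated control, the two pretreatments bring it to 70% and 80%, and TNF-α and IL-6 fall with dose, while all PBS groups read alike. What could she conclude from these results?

Let's start with the solvent, because DMSO rises with the xanthoxylin dose and the medium-only group has none. To explain the pattern, it would have to recover 15 to 25 percentage points of signal in LPS-treated cells. Effects on these cells generally need roughly tenths of a percent or more, and we have at most 0.001%, about a hundredfold less. The matching PBS groups also argue against any effect on growth or survival, so we can set DMSO aside.

Next we ask what CCK-8 measures. Its colour reflects cellular reducing activity, which depends on both cell number and metabolism. If xanthoxylin reduced the dye itself or simply boosted growth, we would expect higher readings in the PBS groups too, and we see none. LPS can slow proliferation and alter metabolism as well as kill, so 55% signal need not mean that 45% of the cells died. That limits how we describe the injury, but the improvement remains.

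Could the cytokines fall just because fewer cells are left to make them? The viability signal moves in the opposite direction. We have less TNF-α and IL-6 from wells with more metabolic activity, so toxicity is a poor explanation, and the two readouts support each other.

She can conclude that xanthoxylin pretreatment partly and dose-dependently protects RAW 264.7 cells against the LPS-induced loss of viability measured by CCK-8, and reduces inflammatory cytokine release, without detectable toxicity at these doses. Of the 45 points lost, 5 μM recovers 15, or a third, and 10 μM recovers 25, or a little over half. This applies to her very high LPS challenge of 100 μg/mL and does not establish a mechanism. A specific claim that it prevents cell death would need a direct measure such as live and dead cell counts.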